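A label that can travel may turn up where nothing produced it. Neuroscientists tag newly made proteins with puromycin to see whether axons make their own. But even briefly treating just the cell bodies can put signal in distant axons, possibly by transport of tagged protein or spread of the drug. Local production is then overestimated.

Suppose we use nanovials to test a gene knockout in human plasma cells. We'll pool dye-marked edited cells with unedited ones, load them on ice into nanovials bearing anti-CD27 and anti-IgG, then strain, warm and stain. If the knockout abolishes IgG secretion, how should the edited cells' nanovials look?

We have connected a strong source to a place we hope to find blank, and even slight traffic between such places reads as local activity. Our unedited cells are the cell bodies, and the knockouts' nanovials are the axons. IgG escapes during cold loading and binds there, so expect some staining. You might call a complete defect partial.

We can't wall these cells apart during loading, so we mop up between them. Give the pooled cells about 25 µg/mL unconjugated anti-IgG before they touch a nanovial. Wash it out while everything is still cold, so it cannot steal true signal. Then collect for only about 30 minutes at 37 °C, or saturating controls will shrink the very contrast you are measuring.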